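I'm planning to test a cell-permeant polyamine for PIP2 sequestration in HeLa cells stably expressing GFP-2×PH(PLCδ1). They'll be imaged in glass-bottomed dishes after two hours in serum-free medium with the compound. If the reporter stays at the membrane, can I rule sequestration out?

Your sensor occupies the thing your compound is supposed to capture, and rivals for a finite pool can mask each other's activity. In guanidine synthesis, for instance, a base added merely to assist can steal the reactive intermediate from the intended amine. Your reporter might similarly deny PIP2 to the polyamine, making a real binder look inert.

So no. In yeast, this reporter resists hours of biologically active neomycin, probably by outcompeting it, unless PIP2 is partly lowered. Whether that applies to your cells and compound needs testing. Express a weak PIP2-consuming enzyme, titrated to leave intermediate membrane signal, with an inactive mutant in parallel. Image both with and without polyamine, scoring over 100 cells per group in three experiments. Sequestration should remove more labeling where the enzyme is active.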